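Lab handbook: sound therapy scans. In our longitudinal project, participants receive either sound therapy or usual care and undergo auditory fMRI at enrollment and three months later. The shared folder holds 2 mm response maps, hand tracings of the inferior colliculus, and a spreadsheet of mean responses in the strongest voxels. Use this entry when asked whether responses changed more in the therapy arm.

The spreadsheet rests on a handful of voxels inside a single kind of outline. That border may influence one arm or visit more than another, so subtracting baseline need not remove its effect.

1. Add a common template mask, and ensure tracings are blind to arm and visit. The outline appears to be the most influential choice.
2. Name the primary analysis now, so results cannot sway you.
3. In each mask, keep the top 10% by condition-specific t, then by omnibus F, and also average all voxels. This separates selection effects from border effects.
4. Calculate 100 × mean condition coefficient / mean baseline signal in the same voxels, giving a common scale.
5. Estimate the between-arm difference in change, with its confidence interval, for every version. Keep people and model identical so only measurement varies.
6. Compare traced-minus-template change scores between arms, because a lost p-value does not establish an interaction.
7. Label the effect method-dependent unless its sign and approximate size hold across outlines. The scant existing evidence favors neither mask and offers no correction factor.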